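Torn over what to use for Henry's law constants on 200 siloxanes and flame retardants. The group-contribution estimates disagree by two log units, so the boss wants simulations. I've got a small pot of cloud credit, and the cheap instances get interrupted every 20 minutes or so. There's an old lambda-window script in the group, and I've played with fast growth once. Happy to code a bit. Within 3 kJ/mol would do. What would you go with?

I'd use fast growth in both directions, analysed with BAR. Each switch takes minutes, so an interruption costs almost nothing.

For each compound, run 5 to 10 ns in the coupled and decoupled states, checkpointing to persistent storage every few minutes. Launch about 50 switches of 200 ps each way, with soft-core potentials and a dispersion correction, from a queue that retries failures. Where the work distributions barely overlap, as they may for bulky phosphates and long siloxanes, go to 500 ps or more. The dimensionless air/water constant is exp(ΔG/RT), using the hydration free energy, so 3 kJ/mol is about half a log unit.

The force field is your biggest obstacle to that target. General ones cover silicon poorly, so use siloxane parameters tested against water, and consider off-centre charges for aromatic bromines. First run about ten compounds with measured constants, spanning your families, which also prices the full set.

Try the old script on those too. If it restarts cleanly, about 20 windows of 2 ns should be just as accurate and may be cheaper. If credit is tight, simulate only the most disputed compounds, or use COSMO-RS if you have access.

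If bulky compounds dominate the cost, consider coding enveloping distribution sampling over soft-core to open the cavity earlier. Use negative smoothing scaled inversely to the energy gap's range, and an offset moving linearly between the gap's end-state means. Savings at 200 ps are uncertain, so compare dissipation with linear coupling first.

Before spending anything, check that the group-contribution estimates share units and conventions, since a mismatch can account for orders of magnitude.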